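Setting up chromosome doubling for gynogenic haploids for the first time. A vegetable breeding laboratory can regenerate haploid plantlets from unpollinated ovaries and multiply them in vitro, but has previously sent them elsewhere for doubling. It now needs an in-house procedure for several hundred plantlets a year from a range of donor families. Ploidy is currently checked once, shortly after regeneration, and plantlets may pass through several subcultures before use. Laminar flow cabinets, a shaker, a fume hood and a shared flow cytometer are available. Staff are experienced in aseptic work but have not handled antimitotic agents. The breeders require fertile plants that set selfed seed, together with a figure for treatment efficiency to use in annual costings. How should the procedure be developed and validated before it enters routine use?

Run a pilot on cloned haploids, then validate the best treatment across families through to selfed seed. Ask your previous provider for their method as a benchmark. Recheck ploidy immediately before treatment, because spontaneous doubling during subculture would inflate your efficiency, and keep an untreated backup of each line.

Without a crop-specific protocol, start with oryzalin at 10, 25 and 50 µM, shaken for 24 or 48 hours, plus matched solvent controls. Use about 30 actively growing explants per treatment and control, spread over three or four families, and rinse three times afterwards. If doubling is poor, try 0.05 to 0.1% colchicine. Train staff first, prepare stocks in the fume hood and collect the hazardous waste. Colchicine is highly toxic and mutagenic, and laminar flow cabinets do not protect the operator.

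Test new leaves after recovery and again after acclimatisation. Include the controls, since some shoots may double during the soak or recovery without any drug, and credit a low yield to oryzalin only if it clearly exceeds theirs. Bag and self the doubled plants and mixoploids, since leaf ploidy does not guarantee fertility, then confirm that progeny are diploid. Use markers to check that any spontaneous diploids are homozygous rather than maternal.

Validate in three independent batches, totalling at least 100 plantlets, against a pass mark agreed with the breeders. For costing, report lines yielding enough selfed seed per confirmed haploid line treated, counting all losses, with the range between families and explants used per line. Keep outsourcing some material until that figure is in.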